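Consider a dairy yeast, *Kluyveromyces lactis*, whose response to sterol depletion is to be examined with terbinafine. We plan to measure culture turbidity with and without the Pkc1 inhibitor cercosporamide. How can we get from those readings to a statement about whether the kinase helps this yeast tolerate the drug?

Turbidity reflects each compound's effect plus their interplay. Taking R = OD(with terbinafine)/OD(without terbinafine) for each inhibitor cancels its separate toxicity but retains pair-specific effects, so an unchanged R cannot exclude Pkc1. Indeed, in one clinical *Candida albicans* isolate in YPD, cercosporamide enhances two other ergosterol synthesis blockers, yet only staurosporine enhances terbinafine.

That may not carry over to *K. lactis*, so measure R for vehicle, staurosporine and cercosporamide on one plate, at individually mild doses. If either inhibitor lowers R, retain Pkc1 as a candidate and decide its role genetically.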